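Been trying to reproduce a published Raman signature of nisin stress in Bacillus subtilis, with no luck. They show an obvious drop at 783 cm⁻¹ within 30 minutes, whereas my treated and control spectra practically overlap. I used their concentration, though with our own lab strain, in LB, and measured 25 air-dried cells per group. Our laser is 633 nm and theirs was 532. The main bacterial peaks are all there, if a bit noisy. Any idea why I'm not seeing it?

Most likely your cells aren't getting an effective dose. Strains differ in sensitivity, and commercial powder is often only 2.5% nisin, so check how they expressed concentration. Make fresh stock in 0.02 M HCl, treat exponential cultures at one, two and four times your own MIC, and plate at 30 minutes. Unaffected counts point to the treatment.

If counts fall, noise may be hiding this modest nucleic acid band. Your laser is fine but scatters less, so integrate longer or measure a dense deposit, normalising to 1450 cm⁻¹. Wash and dry promptly, and match their growth phase, since older controls already contain less RNA.

If clean spectra still overlap despite killing, request their strain and exact protocol.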